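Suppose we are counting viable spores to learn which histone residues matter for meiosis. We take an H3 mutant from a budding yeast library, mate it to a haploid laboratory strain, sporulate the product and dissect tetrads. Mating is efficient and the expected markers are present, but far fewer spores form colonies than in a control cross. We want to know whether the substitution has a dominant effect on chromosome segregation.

Begin with what a spore receives. Two haploid parents contribute two copies of each of sixteen chromosomes, and meiosis delivers one to every spore.

Mating, however, depends on mating type. A stock that has doubled its genome keeps its markers and still mates, producing a triploid. Each spore then receives one or two copies of each chromosome. Assuming independent segregation, the chance of a balanced set is 2 × (1/2)^16, or about one in 33,000. Some unbalanced spores survive, but many die, whatever their histone allele.

A segregation defect and a diploid parent therefore both predict widespread death, and counting more dead spores will not settle the matter. Hence the first step is to measure the parent's DNA by flow cytometry beside known haploids and diploids. Haploids show 1C and 2C peaks, and diploids show 2C and 4C.

A haploid profile still leaves secondary mutations possible. Independent reconstructions should share only the intended change, so the second step is to integrate the allele, and a wild-type control, into a fresh haploid. Verify ploidy and cross several isolates. Only a defect that recurs and follows the allele belongs to the residue.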